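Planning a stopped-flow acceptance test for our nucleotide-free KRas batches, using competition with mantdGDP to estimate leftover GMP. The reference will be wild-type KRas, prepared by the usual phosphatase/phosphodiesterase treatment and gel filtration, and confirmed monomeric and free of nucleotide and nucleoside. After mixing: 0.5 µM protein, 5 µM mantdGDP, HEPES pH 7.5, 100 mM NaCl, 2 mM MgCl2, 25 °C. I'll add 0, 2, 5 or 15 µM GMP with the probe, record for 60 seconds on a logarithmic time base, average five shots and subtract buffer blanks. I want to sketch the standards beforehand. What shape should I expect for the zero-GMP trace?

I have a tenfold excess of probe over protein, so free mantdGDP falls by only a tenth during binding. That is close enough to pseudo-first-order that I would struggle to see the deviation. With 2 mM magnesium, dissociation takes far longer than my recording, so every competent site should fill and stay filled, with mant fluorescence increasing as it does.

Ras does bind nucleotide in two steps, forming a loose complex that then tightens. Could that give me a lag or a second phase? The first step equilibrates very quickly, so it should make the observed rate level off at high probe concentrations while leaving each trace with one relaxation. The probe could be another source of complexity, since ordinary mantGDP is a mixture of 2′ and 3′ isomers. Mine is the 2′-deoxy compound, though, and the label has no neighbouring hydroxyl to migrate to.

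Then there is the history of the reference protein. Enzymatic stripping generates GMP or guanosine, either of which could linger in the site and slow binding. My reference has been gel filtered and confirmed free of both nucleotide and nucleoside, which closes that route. Yet my test could mistake any slow binding for GMP, so I need to ask whether clean, empty protein can be slow by itself. Being monomeric doesn't exclude a non-binding form that gradually converts as the probe captures the competent one.

Principles only make that possible. Its occurrence and size are experimental results: around a quarter of nucleotide-free KRas can bind late, with no competitor added. Support is thin, and slow conversion is an interpretation of the kinetics.

My sketch will show a dominant rise within the first second, then a smaller, slower approach to the plateau. I'll look for that tail in the residuals of a one-step fit to the reference. If present, it goes into the global model as protein conversion before I attribute anything to leftover GMP.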